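A nearly empty electron microscope grid invites the conclusion that zinc fails to assemble the protein vimentin. Look at an unwashed drop under a light microscope, however, and there are large bundles. They probably cling poorly to the grid or come off during washing. What reaches an instrument is only what has survived the preparation, and survival can favour one form over another.

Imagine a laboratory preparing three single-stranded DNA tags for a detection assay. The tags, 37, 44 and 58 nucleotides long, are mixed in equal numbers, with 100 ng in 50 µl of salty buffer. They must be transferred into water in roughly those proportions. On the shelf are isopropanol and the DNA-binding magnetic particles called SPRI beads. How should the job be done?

Once again, a mixed population must hold on to a surface while the liquid is taken away, and its least adherent members will be underrepresented. The beads stand in for the grid. The analogy cannot say which members will go missing: on the grid it is the largest, whereas on beads it is the smallest. A depleted short tag could later be blamed for performing badly. And since the salt must go, skipping the wash is no solution.

The remedy is more alcohol than intuition suggests. With the binding polymer PEG at 7.5%, a seemingly generous 41% isopropanol recovers about 80% of the longest tag, 40% of the middle one and 11% of the shortest. That last needs about 48% for half recovery and 51% for four fifths.

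The laboratory should therefore start at 51%, adding 163 µl of bead suspension (20% PEG, 2.5 M NaCl) and 222 µl of isopropanol. It should measure each tag's recovery alone, there and three points either side, then compare the cleaned mixture with the original on a gel.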